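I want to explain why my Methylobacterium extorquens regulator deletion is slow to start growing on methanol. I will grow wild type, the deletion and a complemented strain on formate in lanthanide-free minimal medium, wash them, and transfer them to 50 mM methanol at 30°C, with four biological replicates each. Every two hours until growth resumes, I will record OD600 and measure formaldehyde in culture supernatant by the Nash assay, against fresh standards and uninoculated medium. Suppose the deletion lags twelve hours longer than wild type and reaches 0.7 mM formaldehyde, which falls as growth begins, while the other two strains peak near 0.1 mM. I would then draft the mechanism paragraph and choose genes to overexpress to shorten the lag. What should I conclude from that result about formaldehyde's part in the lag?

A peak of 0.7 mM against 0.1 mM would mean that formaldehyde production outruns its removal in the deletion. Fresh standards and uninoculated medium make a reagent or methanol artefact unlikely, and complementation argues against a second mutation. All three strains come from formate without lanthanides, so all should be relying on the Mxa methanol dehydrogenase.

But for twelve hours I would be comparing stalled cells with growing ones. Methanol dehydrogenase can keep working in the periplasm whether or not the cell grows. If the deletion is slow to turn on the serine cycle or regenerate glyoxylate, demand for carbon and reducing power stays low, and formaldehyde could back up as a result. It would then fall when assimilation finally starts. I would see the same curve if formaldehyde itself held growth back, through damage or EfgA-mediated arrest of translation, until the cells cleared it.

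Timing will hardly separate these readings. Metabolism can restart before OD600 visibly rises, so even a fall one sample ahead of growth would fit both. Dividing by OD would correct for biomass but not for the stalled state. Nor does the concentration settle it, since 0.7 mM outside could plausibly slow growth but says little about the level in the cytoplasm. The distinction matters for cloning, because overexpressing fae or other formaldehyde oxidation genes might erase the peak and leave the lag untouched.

Both readings also assume that formaldehyde backs up in the cells, which I have not shown. What if the deletion simply loses it to the medium more easily? It is made in the periplasm, and whatever escapes is carbon and energy that the cell has failed to use. A mutant could therefore reach 0.7 mM outside, hold an ordinary amount inside, and lag because it is underfed. My supernatant curve would look just like poisoning.

To separate these, I'll measure both pools in all three strains every two hours, using cultures dense enough to give a usable pellet. I'll drain each pellet well so that medium does not inflate the reading, lyse it, and divide the formaldehyde recovered by the total cell volume. I'll also plate for viable counts. If the deletion exceeds wild type internally while losing viability, formaldehyde removal becomes a sensible target. If it matches wild type and survives, I'll look at carbon retention and assimilation instead. Until then, I can write only that the longer lag comes with greater formaldehyde release.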